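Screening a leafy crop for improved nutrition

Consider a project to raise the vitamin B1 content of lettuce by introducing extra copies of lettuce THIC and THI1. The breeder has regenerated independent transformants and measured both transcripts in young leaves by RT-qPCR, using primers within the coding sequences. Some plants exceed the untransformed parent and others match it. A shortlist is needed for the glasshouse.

Plants matching the parent should stay in contention. In Arabidopsis seedlings with both transgenes, free thiamin can increase more than tenfold while summed transcripts barely move. Native expression seems to decline, including that of THI1, which has no riboswitch. Whether lettuce behaves likewise is uncertain, but assaying native-only untranslated regions will test this.

Build the shortlist from two measurements. Amplify a transcribed segment found only in each construct, confirming that the parent is negative. Then quantify leaf thiamin and its mono- and pyrophosphate individually by LC–MS/MS, comparing free thiamin and total B1 separately.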